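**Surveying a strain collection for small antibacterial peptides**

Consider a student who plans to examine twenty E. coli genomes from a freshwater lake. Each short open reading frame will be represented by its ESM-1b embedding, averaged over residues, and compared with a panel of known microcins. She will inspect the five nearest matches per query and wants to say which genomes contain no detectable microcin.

The important detail is that she will inspect only five matches out of a whole genome and then draw a negative conclusion. Under the customary cosine distance, a true microcin can fall below that cutoff for every other microcin on the panel. The reason is unknown, although cosine's disregard of vector length may contribute.

She should order the candidates by increasing Euclidean distance, √Σ(qᵢ − xᵢ)², or Manhattan distance, Σ|qᵢ − xᵢ|, between query q and candidate x. These recover around 90 percent of targets. The vectors must keep their original lengths, as scaling them to one makes the Euclidean and cosine orders identical. Candidates should include every reading frame of 30–150 residues in all six frames, since gene callers can overlook microcins.

Because findings vary among laboratories, she should also rank known microcins within complete genomes by all three measures, omitting self-matches. A failure confined to cosine rules it out, while equal reliability leaves it usable. Failure of all three sends her back to extraction and embedding. She reports lake genomes as "not detected" only with a measure that passes.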